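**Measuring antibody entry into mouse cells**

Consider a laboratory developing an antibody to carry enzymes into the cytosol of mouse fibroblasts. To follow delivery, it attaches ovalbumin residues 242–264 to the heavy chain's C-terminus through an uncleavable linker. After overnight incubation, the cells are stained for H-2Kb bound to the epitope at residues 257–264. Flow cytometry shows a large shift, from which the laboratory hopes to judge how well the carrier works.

Crediting the whole shift to delivery could greatly overstate the carrier's performance. This fusion stops at the epitope's C-terminal anchor, and such constructs can load MHC-I from the medium despite an upstream flank and an uncleavable linker. Controls reveal that background, but only redesign removes it.

Extend the insert to about residue 277–280, leaving 13–16 native residues after the epitope. The extension prevents surface loading, so display now requires cleavage by the cytosolic proteasome. Do not economize on length. With fewer than seven extra residues, even delivered protein may go unpresented, probably because processing is poor.

These figures derive from a single human HLA epitope on one antibody platform and need checking in mouse cells. Prepare several tail lengths and apply each near 4 µM, for 3 hours at 4 °C in one sample and 18 hours at 37 °C in another. Select the brightest warm signal with a negative cold partner. Finally, confirm that TAP knockout substantially lowers staining and that an escape-deficient carrier gives background.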